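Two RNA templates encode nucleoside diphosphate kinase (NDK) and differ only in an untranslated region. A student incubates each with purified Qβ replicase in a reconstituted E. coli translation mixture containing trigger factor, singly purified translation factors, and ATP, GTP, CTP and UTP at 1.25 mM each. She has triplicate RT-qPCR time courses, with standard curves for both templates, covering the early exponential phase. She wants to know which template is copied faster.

Start from how the signal arises. The replicase draws on a CTP pool with three possible sources:

Available CTP = supplied CTP + CTP from translated NDK + CTP from host NDK − CTP consumed.

When only CDP is provided, the first term is zero, and the host term can masquerade as gene function. That is when one omits trigger factor, which can retain NDK activity despite repurification, and cleans the other proteins and ribosomes.

Here the recipe includes 1.25 mM CTP. Early in the reaction, that pool feeds both templates regardless of which kinase is present. Host NDK therefore cannot create a false difference between them, and further purification would risk translation yield for no benefit. She can keep her mixture and analyze the data normally.

With substrates roughly constant, copying is proportional to template abundance, so dN/dt = kN. Integration gives ln N(t) = ln N(0) + kt. She should convert Cq values to copy numbers, fit ln N against time for each replicate, and compare the slopes with their uncertainty. The larger k identifies the faster template, whose doubling time is ln 2 divided by k.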